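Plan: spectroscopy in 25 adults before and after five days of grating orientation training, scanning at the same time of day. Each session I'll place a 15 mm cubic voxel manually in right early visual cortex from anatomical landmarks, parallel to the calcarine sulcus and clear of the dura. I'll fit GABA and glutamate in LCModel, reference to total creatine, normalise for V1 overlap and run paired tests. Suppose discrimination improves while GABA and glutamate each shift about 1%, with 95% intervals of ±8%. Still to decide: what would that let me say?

I'm comparing each person with themselves, so I need to ask what differs between sessions besides training. The voxel is the first candidate, since manual placement will change its mix of grey matter, white matter and cerebrospinal fluid, and normalising for V1 overlap doesn't fully correct that. Fluid contributes almost no GABA, glutamate or creatine, so its dilution really does cancel in the ratio. The grey-to-white balance cancels only partly, because the metabolites have different tissue distributions.

How much could that matter? If careful repositioning shifts the grey matter fraction by a few percentage points, I'd roughly expect the ratios to move by a few percent at most in an individual. Those shifts should go both ways across 25 people, adding scatter that is already in my intervals. To conceal a true 10% change, placement would need a large, consistent bias in the opposing direction, which is unlikely with the same landmarks. Segmenting the anatomical scans would let me confirm that.

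Then there is creatine itself. A real metabolite change would be hidden if creatine moved in proportion, but I have little reason to expect five days of perceptual training to alter total creatine appreciably, and scanning at the same time of day limits daily variation. I'd still state the results as ratios.

So I could say that discrimination improved with no detectable lasting change in GABA or glutamate relative to creatine in the sampled right early visual cortex. Taking the shifts as increases, the intervals run from about −7% to +9%, which argues against average changes of around 10% or more while leaving smaller ones open. I couldn't conclude that these transmitters play no part in learning, because transient changes during training, changes confined to a small neuronal population and altered synaptic release could all leave the voxel's total pool essentially unchanged.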